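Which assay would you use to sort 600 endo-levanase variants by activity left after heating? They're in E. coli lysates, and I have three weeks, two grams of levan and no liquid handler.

I'd use a DNS reducing sugar assay in PCR plates with a multichannel pipette. First find a ten-minute thermocycler treatment that leaves the parent about 30% active, and a lysate dilution within the linear range.

Mix 25 µL of heated or unheated lysate with 25 µL of buffered 1% levan. Incubate for 20 minutes at 37°C, add 100 µL DNS, heat at 95°C for five minutes, and transfer 100 µL to read at 540 nm. Duplicates use 0.6 g altogether. Put parent and empty-vector controls on every plate, and wash cells before lysis, since medium sugars react.

Rank by blank-corrected heated/unheated ratio, excluding barely active variants. Allow a week each for setup, screening and retesting the best thirty across temperatures. For weak signals, PAHBAH is more sensitive than DNS.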